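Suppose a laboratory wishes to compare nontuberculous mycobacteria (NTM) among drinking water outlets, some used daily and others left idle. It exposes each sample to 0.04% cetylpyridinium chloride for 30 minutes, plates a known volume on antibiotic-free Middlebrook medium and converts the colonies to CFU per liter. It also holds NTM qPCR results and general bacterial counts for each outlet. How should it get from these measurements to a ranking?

Each colony arises from a cell or clump that survives treatment and then grows. Let a liter contain M culturable NTM and B other organisms, recovered with probabilities s and r. Ignoring crowding, the presumptive count is P = sM + rB, and the NTM share is f = sM ÷ (sM + rB).

Treatment makes r small but leaves it above zero. With low B, f is commonly three quarters or more. With high B, rB dominates, so P climbs while f can sink below a tenth. Ranking by P then largely ranks competitors.

qPCR tracks NTM DNA and contains no measure of B. Because stagnation can raise M and B together, qPCR may correlate with P even when f is tiny. Heterotrophic counts do reflect B, making them the better warning, although no cutoff is validated.

The quantity wanted is sM = P × f. Estimate f separately for every sample by randomly picking at least 10% of colonies, identifying them by mycobacteria-adapted MALDI-TOF and dividing NTM isolates by isolates analyzed. Rank on P × f, reporting P and the number analyzed too.

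Since s is below one and overgrowth hides colonies, a small result with high qPCR marks a compromised culture and cannot establish scarcity.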